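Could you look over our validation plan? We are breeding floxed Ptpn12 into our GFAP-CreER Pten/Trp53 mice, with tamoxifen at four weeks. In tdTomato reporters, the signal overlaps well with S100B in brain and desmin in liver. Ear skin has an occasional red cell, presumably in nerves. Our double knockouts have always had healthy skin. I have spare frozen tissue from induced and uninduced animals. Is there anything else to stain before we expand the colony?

Yes, stain for CD31 throughout, beginning with ear, paw and perianal skin from both groups. Some red cells could be endothelial, and your panel would never tell you. Select vessels in the CD31 channel, then examine tdTomato in confocal stacks, scoring a few thousand endothelial cells per site across animals.

Take even a handful of positives seriously. Pten/Trp53 deletion leaves skin vessels looking normal, yet additional Ptpn12 loss can make angiosarcoma almost fully penetrant. This is established for only one GFAP line, so let your own counts guide you.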